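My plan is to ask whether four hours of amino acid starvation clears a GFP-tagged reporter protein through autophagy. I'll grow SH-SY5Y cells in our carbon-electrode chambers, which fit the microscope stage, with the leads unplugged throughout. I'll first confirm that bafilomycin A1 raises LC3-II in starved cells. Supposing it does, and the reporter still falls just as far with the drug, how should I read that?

Those chambers remind me that passing pulses through bafilomycin-treated SH-SY5Y cultures can flatten the LC3-II rise, leaving the block in doubt despite a good unstimulated pilot. That problem belongs to experiments with electrical stimulation, though. With the leads unplugged, mine has none, and my pilot already uses the starvation conditions I care about. There is no reason to add a pulsed arm. Given a clear LC3-II rise, I'll take undiminished reporter loss in bafilomycin as evidence against autophagy, in the normal way.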